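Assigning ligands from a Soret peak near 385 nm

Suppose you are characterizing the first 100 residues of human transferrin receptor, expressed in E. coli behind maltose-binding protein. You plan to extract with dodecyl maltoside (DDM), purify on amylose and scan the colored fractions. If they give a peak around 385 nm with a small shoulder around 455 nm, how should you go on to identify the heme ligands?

A purified membrane protein's heme spectrum can depend on its detergent conditions. In Triton X-100, this fusion gives a split Soret band near 370 and 450 nm, indicating two cysteine thiolates. In DDM, most of the heme probably stays bound but loses one cysteine. Assigning ligands from that sample alone could miss the two-thiolate site.

Check by purifying two halves of one membrane batch together. Extract one with 1% Triton and continue at 0.1%. Extract the other with 2% DDM and continue at 0.2%. Use fresh Triton kept dark at 4 °C to limit peroxides, omit imidazole because it displaces cysteines, and blank each sample with its own buffer.

If the shapes match, use either recipe. Otherwise, repeat with an extra portion in 1% then 0.1% DDM. Disagreement with Triton at both levels implicates detergent type, at only the higher level concentration, and on only one occasion the preparation. None of this establishes native coordination.

When just one recipe reliably gives the split, report both wild-type spectra and use that entire recipe to compare wild type with C62A and C67A.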